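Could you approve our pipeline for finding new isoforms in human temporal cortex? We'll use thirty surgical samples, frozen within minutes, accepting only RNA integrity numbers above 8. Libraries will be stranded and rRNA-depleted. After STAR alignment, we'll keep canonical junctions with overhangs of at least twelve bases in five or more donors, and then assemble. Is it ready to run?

Degradation is the usual concern with brain, but your integrity cutoff covers that.

What concerns me is that you rely on agreement between samples that all pass through the same aligner and reference. An error arising from the reference's own structure recurs in everyone. Where similar sequences lie close together, a slightly mismatched read can score best when divided between them.

Your libraries will contain plenty of intronic repeats, so some unspliced RNA will emerge as reproducible new isoforms.

Add one step first. STAR invents introns between neighbouring repeats, and these can meet all three of your criteria. Expect roughly 7% of spliced alignments to be suspect in depleted cortex, against about 1% with poly(A) selection. Run EASTR on each sample before assembly, so that junctions are tested for flanking similarity and genomic copy number, and drop the alignments it flags. Don't simply discard everything overlapping a repeat, because some of that splicing is real. Check that nearly all removals are unannotated, and then assemble.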